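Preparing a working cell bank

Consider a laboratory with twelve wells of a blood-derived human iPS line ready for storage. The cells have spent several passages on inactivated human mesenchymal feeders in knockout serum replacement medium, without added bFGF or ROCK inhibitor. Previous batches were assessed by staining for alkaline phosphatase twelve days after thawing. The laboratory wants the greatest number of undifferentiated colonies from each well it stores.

Whether colonies should be frozen as clumps depends on the culture system. On these feeders, single cells can yield more colonies, even though most die. Disperse the culture with Accutase, strain it, and freeze one well per vial by a standard DMSO procedure. Thaw onto fresh mesenchymal feeders and omit bFGF throughout, because here it inhibits single-cell recovery. Since supporting evidence is sparse, compare colonies per harvested well against matched collagenase clumps before banking, and confirm karyotype and pluripotency. Do not extend this practice untested to mouse feeders or feeder-free culture.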